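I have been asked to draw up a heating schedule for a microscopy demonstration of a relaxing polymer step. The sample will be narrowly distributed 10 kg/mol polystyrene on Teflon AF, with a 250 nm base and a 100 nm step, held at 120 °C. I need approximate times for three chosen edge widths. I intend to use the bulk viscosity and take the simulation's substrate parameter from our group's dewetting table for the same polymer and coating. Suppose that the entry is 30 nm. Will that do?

That parameter is the slip length b, and I should think before carrying it from one kind of flow to another. Polystyrene slips on this coating in both dewetting and levelling. In levelling, though, b stops growing at roughly 350 nm above about 100 kg/mol, while dewetting values for the longest chains are about a hundred times larger. With long chains, the table would lead me to schedule far too little heating. I would plan from the levelling estimate instead, and fit b against a silicon reference annealed alongside.

My chains are only 10 kg/mol. For short polystyrene on Teflon AF, the two methods agree, and tens of nanometres is the expected size. The table entry is suitable, so I can proceed.

First, I will calculate v, the surface tension divided by the bulk viscosity at 120 °C.

Second, I will enter the starting step and solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] for the height h(x,t), using b = 30 nm. The equation assumes that b is much smaller than the film thickness, which is comfortably true here.

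Third, I will read off the time at which the simulated edge reaches each chosen width. Once the profile has settled into its late shape, its width grows as t^(1/4), so doubling the width takes sixteen times as long. I must keep the widest target within our booking.

Fourth, I will check the arithmetic with the shallow-step approximation. The base plus half the step gives h₀ = 300 nm, so the speed-up is about 1 + 3b/h₀ = 1.3. Each time should be roughly three quarters of its no-slip value.

Nothing in this job requires a fresh measurement of slip. I will use the dewetting value and write up the schedule.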